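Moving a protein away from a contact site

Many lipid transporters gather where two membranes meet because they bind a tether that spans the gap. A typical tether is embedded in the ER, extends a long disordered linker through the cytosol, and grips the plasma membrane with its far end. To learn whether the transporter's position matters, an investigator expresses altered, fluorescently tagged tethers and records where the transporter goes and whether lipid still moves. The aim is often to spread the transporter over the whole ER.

Graft the transporter's binding region onto a well-behaved ER resident, and keep the simple anchor deletion only as a comparison. A long linker may need attachment at both ends. Yeast Ist2 without its plasma-membrane-binding residues, 878–946, tends to mislocalize and form apparent aggregates even under its own promoter. Its phenotype may therefore reflect a shortage of working protein. A substitute plasma membrane anchor corrects this, but also restores tethering.

For the transporter Osh6, the region to graft is Ist2 residues 704–761. The graft is untested, so pilot several versions, with roughly 25 to 40 spacer residues on the ER side. Image each in a null background beside the full-length tether and an ER marker. General ER targeting should include a nuclear ring. Redesign if weak signal or stray puncta recur, since dimmer transformants may be no better. Then test recruitment against a binding-site mutant, and assay lipid transport separately.

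The evidence comes from microscopy of one tether, and laboratories report mixed results. Check by imaging whether your own tether tolerates a free linker.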